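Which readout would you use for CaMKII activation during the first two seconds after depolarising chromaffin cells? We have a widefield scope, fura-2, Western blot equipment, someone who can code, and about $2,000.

I'd use a timed quench followed by a Western for phospho-Thr286/287 CaMKII. The quench sets your time resolution, and it fits your equipment and budget. It reports autophosphorylation, so it can miss kinase that binds calmodulin only briefly.

- Spend roughly $900 on phospho and total antibodies that recognise your species and the gamma and delta isoforms. Another $400 should cover an Arduino, valves and tubing, leaving the rest for consumables.
- Stimulate with about 60 mM KCl, replacing equimolar NaCl, in 2 mM calcium. Start with around half a million cells per sample.
- Have a second valve deliver ice-cold TCA to 10% final, which stops kinases and phosphatases together. Pellet, wash with acetone and dissolve in sample buffer.
- Collect at 0, 0.5, 1 and 2 seconds, in at least three preparations. Film dye going through the system to measure the real mixing time.
- Include normal saline and calcium-free high potassium controls, and run fura-2 on sister coverslips with the same delivery to see when calcium actually rises.

Before building anything, compare resting cells with a manual 15 to 30 second stimulation. If that doesn't give a clear increase in phospho over total signal, you're unlikely to see one at a second. Block with BSA, and confirm that phosphatase treatment removes the band.

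If cells are scarce, as with mouse preparations, or you need single-cell kinetics, the better choice is a Camui FRET sensor, which reports the kinase's conformational opening. You could image it at 5 to 10 Hz on a widefield scope, averaging several cells. The catches are that primary chromaffin cells usually need electroporation or virus, and a new emission splitter would exceed your budget, so try to borrow one.

Your coder can also drive a published CaMKII model with the fura-2 traces to help choose time points. Pick one with calcium binding kinetics for each calmodulin lobe, because assuming equilibrium loading may greatly overestimate autophosphorylation this early. Treat the output as a prediction, since fura-2 buffers calcium and misses the peaks beneath the membrane.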